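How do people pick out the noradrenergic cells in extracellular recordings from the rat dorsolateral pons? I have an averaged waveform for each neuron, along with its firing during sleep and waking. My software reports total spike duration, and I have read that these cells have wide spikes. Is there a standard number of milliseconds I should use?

Divide the time from spike onset to the trough (D3) by the time from onset to the zero crossing after the upward main peak (D2). Cells above roughly 1.7 are your candidates.

No duration in milliseconds separates them well, because slow ordinary spikes last just as long. Those keep their proportions, however, whereas noradrenergic-type spikes reach the trough unusually late for their first phase. A notch is not required.

The threshold lacks independent validation, so look for a gap in your own ratio histogram and check candidates' recording sites histologically.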